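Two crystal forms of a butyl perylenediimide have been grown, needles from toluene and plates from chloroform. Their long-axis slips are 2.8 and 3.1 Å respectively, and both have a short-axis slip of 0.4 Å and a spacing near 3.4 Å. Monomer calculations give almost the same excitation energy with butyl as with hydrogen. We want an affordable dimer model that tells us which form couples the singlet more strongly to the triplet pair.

Start from what each quantity depends on. The monomer excitation involves frontier orbitals with nodes at nitrogen, so it hardly responds to the substituent. The coupling involves both molecules:

V = [H_if − S_if(H_ii + H_ff)/2]/(1 − S_if²).

Here H and S are Hamiltonian and overlap elements for the singlet state i and triplet pair f, each mixed with both charge-transfer configurations. A node on a chain's own molecule does nothing to shield the neighbour's orbitals, and these slips can place chain hydrogens directly over them.

Now write V(full) = V(hydrogen) + δ, where δ is the chain's contribution. Methyl is too short to make the contact, so V(methyl) ≈ V(hydrogen) even when δ is large. Since δ can roughly double the coupling in one packing and reduce it in another, it need not cancel between needles and plates.

It follows that the model must contain the contact. Inspect both intact dimers and keep at least ethyl, extending through all contacting atoms at the crystal geometry. The contact picture is inferred from few computed packings, so evaluate V(butyl) − V(cap) for each form at an affordable level. Lengthen the cap if this is appreciable, and name a winner only when the gap between forms clearly exceeds it.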